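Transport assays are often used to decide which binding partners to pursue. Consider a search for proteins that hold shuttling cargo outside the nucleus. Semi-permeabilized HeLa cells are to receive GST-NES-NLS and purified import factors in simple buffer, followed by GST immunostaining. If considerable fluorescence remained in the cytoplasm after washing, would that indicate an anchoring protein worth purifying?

Such staining would not establish an anchor. This assay can produce cytoplasmic background, probably through non-specific sticking. Repeat the loading with 0.01% Triton X-100, which reduces background while nuclei go on accumulating cargo and excluding antibodies.

Confirm afterwards that unfixed nuclei exclude cargo-sized dextran, and that PARP staining without further detergent labels nuclei only in a 0.25% Triton control. Since some background can survive Triton, even residual staining needs independent evidence of specific binding. Obtain the cleaner images first, and postpone purification until that evidence is in hand.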